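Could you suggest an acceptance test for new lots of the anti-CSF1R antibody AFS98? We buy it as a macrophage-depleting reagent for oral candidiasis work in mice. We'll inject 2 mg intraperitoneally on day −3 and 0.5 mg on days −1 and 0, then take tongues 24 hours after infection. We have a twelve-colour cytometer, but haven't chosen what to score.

Any pass mark will assume that you know which cells the reagent selects, and its description comes from other organs. A feature that identifies one population in familiar surroundings may belong to others in new ones. In stool from people with short bowel syndrome, several genes taken to indicate a bile acid pathway turn up even when its products are nearly absent, probably because other bacteria carry similar genes.

Your equivalents are CSF1R and the customary macrophage stain, CD64. Tongue Langerin⁺ dendritic cells are CD64-high, so that stain would record their loss as macrophage loss. If you demanded that macrophages vanish, you would reject good lots.

Score the loss of Langerin⁺ cells. Your schedule largely eliminates them, while Langerin⁻ macrophage-like cells remain near control numbers. This is unexplained and the evidence is slim, so run a trusted lot alongside.

Trim away muscle, mince, and digest for 45 minutes at 37°C in trypsin (1 mg/ml), collagenase IV (2.4 mg/ml) and DNase I. Count Langerin⁺ cells within the live CD45⁺CD11c⁺MHCII⁺ gate using beads. Compare with infected, isotype-treated mice, since infection itself lowers their numbers, and confirm the loss in stained epithelial sheets.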